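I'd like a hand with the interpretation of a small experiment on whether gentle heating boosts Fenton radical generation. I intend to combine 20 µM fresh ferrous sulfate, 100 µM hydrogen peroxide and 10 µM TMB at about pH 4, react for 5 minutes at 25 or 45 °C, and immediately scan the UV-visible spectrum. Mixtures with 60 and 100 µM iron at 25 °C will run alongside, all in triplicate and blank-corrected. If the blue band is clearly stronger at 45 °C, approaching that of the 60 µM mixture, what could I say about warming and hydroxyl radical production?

Let's first ask whether peroxide could make the blue colour by itself. Without a catalyst, it oxidizes TMB very slowly. At 100 µM for five minutes, even a severalfold acceleration on warming should leave that contribution small. An iron-free mixture at 45 °C would confirm this.

Next we check whether warming has room to help. With a rough Fenton rate constant of 50–70 per molar per second, ferrous iron has a half-life of about two minutes at 25 °C. Much of the first pass is therefore complete by five minutes. Warming finishes that sooner and also speeds the slower recycling of ferric iron, allowing further peroxide turnover. A stronger band is chemically reasonable, although a large gain would need more than the first pass alone.

Finally, we ask how faithfully blue counts radicals. Ferric iron and other iron-based oxidants can also oxidize TMB, and with only 10 µM dye the response can flatten or pass into the yellow product. These effects could substantially distort the size of the increase, but they give us little reason to think Fenton chemistry has not accelerated. The 100 µM iron mixture and the 450 nm region will show whether we are near the ceiling.

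We could say that warming increases iron- and peroxide-driven TMB oxidation over five minutes, consistent with faster hydroxyl radical generation, and gives a signal approaching that from three times as much iron at 25 °C. We should keep that claim qualitative, since it does not mean that radical production tripled.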